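How can a large effect yield a small number? In worms kept at 25°C, diet mainly changes deaths in early adulthood. A standard survival test covering the whole lifespan can miss this, because later deaths dilute or offset the difference.

Similarly, people practicing a movement first learn the task and then settle into correcting small errors. Fitting the whole session gives a lower correction rate than fitting the settled trials. Both analyses blend phases that behave differently.

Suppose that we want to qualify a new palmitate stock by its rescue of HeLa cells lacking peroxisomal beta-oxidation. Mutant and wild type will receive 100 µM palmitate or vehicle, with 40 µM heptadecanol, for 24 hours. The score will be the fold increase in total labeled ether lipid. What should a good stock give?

This score also blends unlike parts, so an unresponsive one will hold it down. Lipid classes take the place of phases: ether phosphatidylethanolamine (PE) carries the effect, like the early deaths or settled trials, and ether phosphatidylcholine (PC) dilutes it. Expect a muted increase that could get a good stock rejected.

Palmitate restores mutant ether PE almost fully, leaves mutant ether PC unchanged, and markedly lowers labeled ether PC in wild type. The split must therefore be by head group.

1. Include matched dishes without heptadecanol.
2. Normalize PE(O-39:7) to PE(14:0/14:0), PC(O-37:4) to PC(14:0/14:0), and both to protein.
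3. Subtract the unlabeled values, and record PC separately as a secondary readout.
4. Judge the stock by the mutant's rise in PE(O-39:7), comparing its level with untreated and supplemented wild type.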